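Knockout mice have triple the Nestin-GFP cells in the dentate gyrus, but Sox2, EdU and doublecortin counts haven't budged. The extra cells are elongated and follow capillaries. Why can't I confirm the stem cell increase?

The extra cells are most likely pericytes or other vascular cells, so there is probably no stem cell increase to confirm. Nestin-GFP also labels these, and an elongated shape along capillaries with unchanged Sox2, EdU and doublecortin fits them well.

There are three explanations worth separating, in this order:

1. Existing pericytes may have turned up the reporter. You would see more GFP-positive cells among a normal number of PDGFRβ-positive or CD13-positive cells. Check that transgene zygosity matches between groups, since a higher dose can lift dim cells over your threshold.
2. There may be more pericytes or more vessels. Measure capillary length per tissue volume and pericytes per millimetre of capillary to tell which. Unchanged EdU wouldn't exclude an expansion earlier in development.
3. Endothelial cells may be expressing the reporter, as they can during vascular remodelling. Their GFP would line the lumen and surround ERG-positive nuclei, whereas pericyte bodies bulge from the outer wall.

The quickest test is to stain spare sections for GFP, PDGFRβ and CD31 with DAPI. Take confocal stacks at 40x or 63x with steps of 1 µm or less, and assign each cell by its nucleus in orthogonal views. Real stem cells also contact vessels, so proximity alone won't settle it. Look at the molecular layer and cortex in the same sections, because an increase there strongly supports a vascular or reporter effect. If the cells lack both vascular markers, try Olig2 and PDGFRα for oligodendrocyte precursors, which can also carry this reporter. NG2 won't distinguish them from pericytes.

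Then recount stem cells as GFP-positive, Sox2-positive cells in the subgranular zone with a GFAP-positive radial process crossing the granule layer. Count blind in every sixth section, treating each mouse as one replicate. If that number is unchanged, report a normal stem cell pool and follow up the vascular finding, starting with IgG or fibrinogen staining in perfused brains for barrier leakage.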